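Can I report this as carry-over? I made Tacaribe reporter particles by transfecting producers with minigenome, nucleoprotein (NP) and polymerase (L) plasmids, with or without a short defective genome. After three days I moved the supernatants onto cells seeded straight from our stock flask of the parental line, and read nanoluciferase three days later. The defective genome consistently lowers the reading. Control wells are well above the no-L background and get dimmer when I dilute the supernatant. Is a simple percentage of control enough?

Yes, it is. The time to worry about this readout is when the receiving cells have been made to overexpress NP and L. That surplus can make a real inhibitor look inactive, most likely by easing competition for the replication proteins. Your helper plasmids went into the producers, and your recipients came straight from the parental stock, so that concern does not apply. Your background and dilution controls also show that you have enough signal and that it responds to input.

For each independent particle preparation, calculate 100 × (mean signal with the defective genome) / (mean signal without it). Plot those percentages individually and give a summary with its uncertainty, counting preparations rather than wells as your replicates. State in the legend that the recipients were untransfected.

You can then say that inhibition carries over to target cells. That wording leaves the mechanism open, which is appropriate, since fewer delivered minigenomes and continued competition would both lower the reading. You would need particle RNA measurements and a matched-input comparison only if you wanted to distinguish them.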